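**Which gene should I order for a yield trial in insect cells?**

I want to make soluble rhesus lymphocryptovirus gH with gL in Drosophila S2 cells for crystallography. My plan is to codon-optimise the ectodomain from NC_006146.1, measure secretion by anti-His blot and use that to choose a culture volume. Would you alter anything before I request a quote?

**Best answer**

Base the gH design on PX501811 instead. This infectious clone comes from the same strain as your reference, yet the two proteins disagree near residue 614, within your ectodomain. Four residues in the clone, one a cysteine, become five different ones in NC_006146.1. There is no frameshift to alert you, and codon optimisation will faithfully preserve whichever protein you submit.

Severely reduced expression has been reported for the reference version in mammalian constructs. Whether that extends to a secreted fragment in S2 cells is an open question, but you shouldn't rely on a different host or on gL to protect you.

Translate the vendor's optimised design, align it with PX501811 gH and inspect each position around 614 before approving it. When the DNA arrives, do a small transfection with gL and blot the medium against a known amount of His-tagged standard. That checks the choice in your own system. Order the PX501811 version, and set your culture volume from that pilot.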